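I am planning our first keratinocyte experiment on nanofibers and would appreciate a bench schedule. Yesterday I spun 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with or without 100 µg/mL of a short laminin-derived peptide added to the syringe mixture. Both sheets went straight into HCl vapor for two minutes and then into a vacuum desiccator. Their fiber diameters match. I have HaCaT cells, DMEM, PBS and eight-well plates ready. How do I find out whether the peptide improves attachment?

Keep the PBS away from those sheets, because their first soak must be in strong base. Your peptide is not secured by the vapor cure. Ordinary washing would let it seep out, and the two sheets would then perform alike, with no visible damage to warn you. Extra peptide or a 1 M HCl soak would not prevent this.

1. On the first evening, transfer both sheets directly from the desiccator into separate baths of 1 M NaOH. Leave them for 12 hours at room temperature, taking precautions for corrosives. The blank needs this too, since alkali can affect adhesion independently.
2. Next morning, wash in repeated changes of DMEM until the pH remains equal to that of unused DMEM.
3. Fit pieces into the wells and expose them to ultraviolet light for 12 hours.
4. On the third day, incubate them in DMEM for 6 hours at 37 °C, then add 60,000 cells in 500 µL per well.
5. Three hours later, shake for 10 minutes at 50 rpm and count both bound and floating cells. Compare the percentage bound. Without shaking, expect roughly four fifths to cling even to the blank.
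6. Include wells with soluble or scrambled peptide at 100 µg/mL. Attachment should fall only with the unscrambled one.
7. Follow spare wells for two days, looking for layers instead of clumps. Proliferation will tell you little.

Test membrane extracts for toxicity as well, and put any aldehyde quench after the NaOH.

These conditions are not a proven optimum, and your peptide must tolerate base. To confirm retention, spin a fluorescent version and compare 24 hours in water with 24 hours in NaOH, measuring membranes and baths. Use pH-matched standards and a control of dye alone in alkali. Treated pieces should lose little over a further day in water. Then choose your final loading from a concentration series.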